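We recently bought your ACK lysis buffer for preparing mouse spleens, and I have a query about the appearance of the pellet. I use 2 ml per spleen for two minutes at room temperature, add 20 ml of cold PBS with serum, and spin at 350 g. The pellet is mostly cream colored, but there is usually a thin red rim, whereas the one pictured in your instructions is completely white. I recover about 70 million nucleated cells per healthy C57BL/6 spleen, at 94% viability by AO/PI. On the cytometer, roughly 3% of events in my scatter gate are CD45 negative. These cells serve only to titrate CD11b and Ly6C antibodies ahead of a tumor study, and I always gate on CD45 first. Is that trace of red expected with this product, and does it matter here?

Yes, a thin red rim is normal after a single short ACK treatment, and it won't affect your titrations. A few red cells commonly survive, and it takes very little hemoglobin to color a pellet. Your 70 million cells at 94% viability are what we would expect from a healthy C57BL/6 spleen.

The 3% of CD45-negative events are probably residual red cells and debris, which your first gate removes. AO/PI counts nucleated cells, so your cell number per tube is also unaffected. I would keep your protocol as it is, since longer lysis can cost you leukocytes.

The enlarged spleens of tumor-bearing mice may leave a distinctly red pellet. If that happens, loosen it fully, repeat with 1 to 2 ml for one minute, and quench as usual.

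For the titration itself, CD11b-positive cells make up only a small fraction of a healthy spleen, so collect at least 100,000 live CD45-positive events per dilution to resolve the Ly6C-high monocytes. Use Fc block, keep the staining volume constant, and confirm your chosen dilutions on one digested tumor, where myeloid cells are often much more abundant.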